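Rapamycin recruitment is meant to bring a tagged protein to a membrane anchor, so that its activity there can be watched. Freely diffusing proteins arrive in minutes. The actin regulator DAAM1 hardly moves, probably because filaments hold it, and seems inactive until they are briefly dissolved. In general, a quick trigger tests only those molecules that can reach the site of action in time.

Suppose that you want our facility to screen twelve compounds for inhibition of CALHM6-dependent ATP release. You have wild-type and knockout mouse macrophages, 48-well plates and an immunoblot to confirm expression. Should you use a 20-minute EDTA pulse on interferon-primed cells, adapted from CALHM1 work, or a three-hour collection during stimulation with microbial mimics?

The short format assumes that an expressed protein is already in position, and any that is held elsewhere will register as silent. Here EDTA is the quick trigger and the cell surface is the site of action. CALHM6, like DAAM1, probably waits inside the cell. You would have no genotype difference for a compound to reduce, and could discard good inhibitors. Nothing shows that actin holds CALHM6, however, so dissolving filaments is not the remedy to borrow.

Book the longer format, because brief calcium removal releases ATP through CALHM1 but not detectably through CALHM6. Plate 150,000 resting cells per well in ordinary calcium-containing medium. Alongside compound or vehicle, add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 to protect the ATP. Include unstimulated wells with ARL 67156 for both genotypes, and leave the medium on for the full three hours.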